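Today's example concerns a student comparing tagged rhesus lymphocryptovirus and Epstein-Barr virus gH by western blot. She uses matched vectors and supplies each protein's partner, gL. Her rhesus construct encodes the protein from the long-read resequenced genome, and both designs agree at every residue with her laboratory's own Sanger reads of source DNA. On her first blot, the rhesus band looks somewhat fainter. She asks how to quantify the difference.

When would we blame a faint band on the database? We would consider it when a synthetic gene rests on a single unconfirmed sequence. The original RefSeq version of this very rhesus protein has a probable assembly error near residue 614. The reading frame survives, but a cysteine is lost and expression suffers severely. Neither a matched vector nor high overall identity protects you from that.

But listen to where her design came from. She used the resequenced genome, and separate reads of source DNA agree with both proteins throughout. The faulty segment is absent from her construct. She has no reason to order another gene, and she should go straight to an ordinary quantitative blot.

First, she repeats the transfections on separate days, keeping the amounts of gH and gL plasmid the same for both species and including an empty-vector control. Second, she harvests at the same time after transfection, lyses the cells in the same buffer and measures total protein. Third, she loads equal amounts, together with a twofold dilution series of each lysate. Fourth, she stains the membrane for total protein, probes for the shared tag and takes an unsaturated image.

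Now she can calculate. Using only lanes where signal rises in proportion to loading, she subtracts background and divides each gH signal by the total protein signal in its lane. She then divides the rhesus value by the Epstein-Barr value for each repeat, and reports that ratio with its spread.

Suppose the difference persists. She can report it as a difference in expression under these conditions, and look at transfection efficiency, gL levels and solubility to understand it. Correctly sequenced homologues are under no obligation to express equally. If she simply needs similar bands for a later experiment, she can adjust her loading by the measured ratio.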